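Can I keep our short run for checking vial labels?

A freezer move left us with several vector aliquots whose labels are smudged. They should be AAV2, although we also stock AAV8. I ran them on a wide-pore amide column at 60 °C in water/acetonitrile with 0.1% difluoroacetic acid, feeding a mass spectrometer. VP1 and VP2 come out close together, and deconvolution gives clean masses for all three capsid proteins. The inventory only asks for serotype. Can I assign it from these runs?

**Best answer:** Yes. Compare the deconvoluted VP1, VP2 and VP3 masses with those expected for each serotype, allowing for normal N-terminal processing, and label the vials accordingly.

Heat causes trouble on this column when you count AAV2 subunits from fluorescence areas. Overlap then shifts VP1 signal into VP2 and can roughly halve their ratio, so that measurement belongs near 25 °C. You are identifying by mass alone, and proteins keep their distinct masses even when they coelute. Stay at 60 °C and keep the shorter run.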